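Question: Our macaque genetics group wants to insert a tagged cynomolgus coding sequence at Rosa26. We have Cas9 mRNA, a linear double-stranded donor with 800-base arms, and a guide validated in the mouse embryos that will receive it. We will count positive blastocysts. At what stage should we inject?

Best answer: Poor cutting is the commonest fear, but your guide is already validated. Choosing a stage for a macaque project does raise the question of whether published timing comes from the right animal, since an optimum can disappear across species. For unknown reasons, the mouse 2-cell benefit appears to reverse in cynomolgus embryos: zygotes do best, and four cells worst, despite approaching genome activation. Monkey embryos should therefore be injected as zygotes.

That problem requires a change of host, however. Only your insert comes from a monkey, and mouse embryos will do the repairing.

Use ordinary late 2-cell injection, 45–48 hours after hCG, with Cas9 mRNA and donor at 100 ng/µl each and sgRNA at 50 ng/µl. Combine it with transient Polq knockdown by adding CasRx mRNA at 100 ng/µl and three or four guides at 50 ng/µl each.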